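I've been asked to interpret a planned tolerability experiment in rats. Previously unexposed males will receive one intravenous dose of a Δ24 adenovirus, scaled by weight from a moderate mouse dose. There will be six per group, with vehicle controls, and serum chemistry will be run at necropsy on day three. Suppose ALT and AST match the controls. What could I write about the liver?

I would be using one instant to describe three days. Markers that are cleared from blood report only recent damage, so a brief insult can leave no trace in a later sample.

In mice, these viruses can raise enzymes at about 12 hours, probably because capsids kill Kupffer cells, with values back to normal by day three. A separate, sometimes severe rise at 48–72 hours is linked to viral gene expression. Our necropsy covers only that second window, so I might wrongly report no injury. For rats this is a suspicion, and even the mouse findings vary between labs.

I could write only that enzymes were not elevated on day three. To say more, I'll request a pilot at 6, 12, 24, 48 and 72 hours, measuring ALT, AST and LDH against vehicle. Unless it points to other hours, every group should then be bled at both 12 and 48–72 hours, since neither alone establishes safety.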